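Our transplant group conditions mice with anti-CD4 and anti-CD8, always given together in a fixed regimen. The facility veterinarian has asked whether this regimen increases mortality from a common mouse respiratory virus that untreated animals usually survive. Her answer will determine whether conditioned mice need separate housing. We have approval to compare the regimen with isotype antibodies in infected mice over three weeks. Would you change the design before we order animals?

Keep your two groups. The veterinarian needs the net effect of losing both subsets, and your comparison measures it directly.

Single depletions become necessary when someone wants to infer from a combined treatment that neither subset matters. A partial T cell response can be worse than none, so that inference can fail. Findings differ among mouse models, and you would check with four groups before making such a claim. Your mice always receive both antibodies, so the outcome of giving just one has no bearing on their housing.

Agree on the smallest rise in mortality that would change her decision, and size the groups to detect it. Randomize, run both concurrently, and use your normal dosing schedule. Verify depletion in the lungs of a few extra animals. Analyze survival by log-rank test at 0.05, and see whether the confidence interval for the mortality difference excludes the agreed rise.

Give her daily weights and final lung virus in survivors as well, since prolonged illness or infection could justify separate housing even without additional deaths.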